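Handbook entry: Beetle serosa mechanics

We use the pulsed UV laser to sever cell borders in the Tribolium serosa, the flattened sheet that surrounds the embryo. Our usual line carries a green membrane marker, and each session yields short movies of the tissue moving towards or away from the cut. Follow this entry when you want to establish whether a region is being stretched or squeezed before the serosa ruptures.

1. Add a red nuclear label. In flat, overlapping cells, nuclei can sit under borders, and membrane markers do not show their injury.
2. Take a stack just before firing. Avoid all nuclei, neighbours' included, by the damage radius from pilot cuts. In fly amnioserosa, nuclear hits accompany outward motion that imitates tension.
3. Reimage and score nuclear damage without knowing the direction, so expectation cannot bias you. Report hits separately.
4. Compare deliberate shots over and away from nuclei, since the association may not hold in beetles.
5. Consider tension only where tissue opens with nuclei intact.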